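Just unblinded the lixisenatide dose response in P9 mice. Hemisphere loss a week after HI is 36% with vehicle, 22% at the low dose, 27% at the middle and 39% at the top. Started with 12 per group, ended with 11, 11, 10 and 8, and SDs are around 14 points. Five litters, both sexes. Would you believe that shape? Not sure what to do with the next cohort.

I'd believe that the low dose may protect, but I wouldn't believe the U shape yet. Its 14 point advantage over vehicle has a 95% confidence interval of roughly 2 to 26, which is borderline after allowing for three comparisons. The low and middle doses are indistinguishable, as are the top dose and vehicle. The upturn rests on eight survivors.

The losses at the top dose deserve attention, though. Four of twelve against one of twelve could be chance, but if those pups were the worst injured, 39% flatters that dose. Lixisenatide could plausibly reduce suckling and hydration enough to cancel its own benefit. Hypoglycaemia is another possibility, since it worsens brain injury. Semaglutide can cause it in injured pups, but lixisenatide is closer to exendin-4, which seems less prone to, so you'd need to measure it.

Before using more animals, find out when and why each pup was lost, since deaths before dosing can't be due to the drug. Compare weight gain over the first 48 hours, plot individual lesions by litter and sex, and fit dose with both in the model. Then drop each litter in turn. If most of the benefit disappears with one litter, be sceptical, whereas poor growth at the top dose would support a tolerability problem.

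For the next cohort, I'd run vehicle, the same low dose and a dose about a third of that, with low dose versus vehicle as the prespecified primary comparison. For 80% power you need about 17 survivors per group to detect 14 points, or 32 to detect 10. I'd plan for 10 and start with 35, because the best result in a first experiment usually shrinks. If that is too many, drop the extra dose before cutting group size. Randomise within litter and sex, stay blinded, and record daily weights, milk spots and temperature after dosing, since a slightly cooler pup can look protected. In a few injured pups per group, check blood glucose before dosing and at 30 minutes, 2 hours and 24 hours.

I'd revisit the top dose only if you need to explain the upturn or define the safety margin, starting with a small tolerability study with the same glucose measurements in injured pups. If glucose falls, give 2 mg/g orally and recheck. If that dose then protects relative to vehicle plus glucose, hypoglycaemia was probably masking its benefit.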